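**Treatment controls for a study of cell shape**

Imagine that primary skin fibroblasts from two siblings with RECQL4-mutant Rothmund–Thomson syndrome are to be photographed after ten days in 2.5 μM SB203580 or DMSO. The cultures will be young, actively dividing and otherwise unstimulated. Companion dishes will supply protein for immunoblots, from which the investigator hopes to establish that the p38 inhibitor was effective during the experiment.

Two successive components of the p38 pathway respond differently in such cultures: activated MK2 becomes undetectable, while its substrate HSP27 remains phosphorylated at Ser82. The customary phospho-HSP27 blot can thus give the impression that nothing has been inhibited.

The appropriate control is the mobility of MK2. Replenish the inhibitor daily, harvest before confluence, and probe treated and DMSO samples with an antibody to total MK2. Interpretation requires a doublet in the DMSO sample. Its upper member is accepted as activated MK2, as opposed to an isoform, if it is enhanced by anisomycin (30 μM for 45 minutes) and abolished by phosphatase. Selective loss of this band demonstrates that the drug is acting, whereas its survival calls for a check of the drug and dosing.

The test does not demonstrate complete inhibition, since weak residual signaling and an independent route both remain possible explanations for the HSP27 signal. Higher doses, however, put kinases such as JNK at risk. Once the upper band is gone, analyze the photographs and retain the original concentration.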